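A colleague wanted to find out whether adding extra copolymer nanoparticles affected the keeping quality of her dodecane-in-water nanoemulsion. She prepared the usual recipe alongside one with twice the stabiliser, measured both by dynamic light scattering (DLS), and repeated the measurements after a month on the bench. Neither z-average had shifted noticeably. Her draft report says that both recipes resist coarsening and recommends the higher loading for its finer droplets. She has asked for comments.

The recommendation is premature. Dodecane can ripen during a month of storage, and an emulsion can develop a much wider distribution with almost no movement in its z-average. Her preferred recipe deserves particular scrutiny, since higher loadings give smaller droplets and more free particles, and tend to coarsen faster. This experience comes from a narrow family of copolymer systems, so it does not prove that her samples changed.

She should first reopen the DLS files and compare the initial and final polydispersities, treating a clear increase as broadening.

The decisive revision is to repeat the storage run with analytical centrifugation, measuring replicates when fresh and then weekly. Larger droplets cream faster, so sizes are resolved before detection. Velocity v converts to diameter through d = √[18ηv/(Δρa)], where η is the water phase's viscosity, Δρ the density difference and a the centrifugal acceleration. She should plot the volume-weighted cumulative distributions together and ask whether the mean, and above all the standard deviation, grew beyond replicate scatter. Any coarse tail or second population belongs in the report.

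Meanwhile, the draft should read: "The z-averages were steady, but they can miss ripening, so coarsening remains undetermined."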